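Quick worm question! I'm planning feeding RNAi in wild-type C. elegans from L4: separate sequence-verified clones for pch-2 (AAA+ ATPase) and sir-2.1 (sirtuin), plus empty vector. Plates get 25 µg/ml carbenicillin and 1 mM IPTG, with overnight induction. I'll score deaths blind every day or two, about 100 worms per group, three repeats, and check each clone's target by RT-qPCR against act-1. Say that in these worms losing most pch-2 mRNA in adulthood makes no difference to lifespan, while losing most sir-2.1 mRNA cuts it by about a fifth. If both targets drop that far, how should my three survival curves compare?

The curves should follow the stated effects provided each clone acts on its own target and the worms are otherwise treated alike.

One possibility is that RNAi against one gene also lowers the other, putting a lifespan effect under the wrong name. Cross-silencing generally needs stretches of near-identical sequence, around twenty nucleotides or more. These genes encode unrelated proteins, an AAA+ ATPase and a sirtuin, so there is no reason to expect such matches between the verified inserts. To change the comparison, pch-2 RNAi would have to remove a substantial share of sir-2.1 mRNA, which is unlikely. The reverse would not matter, since losing pch-2 is assumed to be neutral. Running both primer pairs on the existing cDNA would confirm this cheaply.

Another consideration is that pch-2 functions in meiosis, so its loss could alter reproduction and indirectly affect longevity. However, feeding from L4 leaves development largely complete, and any such effect is already included in the premise that adult knockdown does not change lifespan. Likewise, all three groups receive the same carbenicillin, IPTG and induction, so the empty vector accounts for the shared plate conditions.

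With both transcripts reduced as supposed, the pch-2 curve should overlap the empty-vector curve within ordinary scatter, and the sir-2.1 curve should fall earlier, with lifespan about 20% shorter than either. As a rough illustration, a control median of 20 days would mean about 20 days for pch-2 and 16 days for sir-2.1. Scoring every day or two, with about 100 worms per group in three repeats, should resolve that gap comfortably.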